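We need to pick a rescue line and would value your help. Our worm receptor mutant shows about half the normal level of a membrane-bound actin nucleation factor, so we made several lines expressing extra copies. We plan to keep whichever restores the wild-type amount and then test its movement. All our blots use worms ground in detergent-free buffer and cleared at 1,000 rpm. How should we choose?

The usual approach is to match supernatant bands to wild type, but that ignores whatever the clearing spin removed. Your mutant may contain a normal amount and simply pellet more of it, so a matching line could really be overexpressing twofold.

Start by blotting uncleared, SDS-boiled worms from wild type, the mutant and each line. Alongside, run equal volumes of supernatant and pellet, with the pellet resuspended to the supernatant's volume, and compare the pelleted shares, P/(P + S). If the mutant's total is low, choose by total signal. If only its share differs, there is no shortage to replace.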